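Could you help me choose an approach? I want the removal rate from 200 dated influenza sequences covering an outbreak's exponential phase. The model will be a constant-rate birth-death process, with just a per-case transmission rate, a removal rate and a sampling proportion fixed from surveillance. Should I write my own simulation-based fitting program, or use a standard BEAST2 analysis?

Fitting an epidemic to a tree raises the question of whether two unknowns act mainly as a product, since their errors can then offset each other unnoticed. In the birth-death SIR model, population size N and per-pair transmission rate β do so. There, BEAST2 v2.1.3 with default priors can overestimate N about fivefold and underestimate β about tenfold. The cause is unknown and reports are mixed, so those estimates need checking against tree-kernel approximate Bayesian computation.

Your model, though, has no N. Transmission is a single per-case rate that is never split into those factors, so there is nothing for that cross-check to examine. Use BEAST2, confirm convergence as usual, and report the removal rate with its credible interval.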